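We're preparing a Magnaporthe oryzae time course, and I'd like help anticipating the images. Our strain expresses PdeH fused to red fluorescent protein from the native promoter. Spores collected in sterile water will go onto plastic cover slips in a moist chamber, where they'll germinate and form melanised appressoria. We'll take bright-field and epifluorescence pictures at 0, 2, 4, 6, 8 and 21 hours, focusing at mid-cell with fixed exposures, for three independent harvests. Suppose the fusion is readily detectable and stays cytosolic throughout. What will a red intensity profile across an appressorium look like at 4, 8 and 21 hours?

At all three times, expect signal across the cell interior that falls to background at the edges, with no separate sharp peak at the wall. At 4 hours, the young appressorium should give a broad dome or rounded plateau. At 8 hours, the shape should be similar, perhaps somewhat dimmed as the wall darkens. At 21 hours, it may be more uneven, with dips where lipid droplets or a central vacuole displace cytosol.

The dome arises because epifluorescence collects light from above and below the focal plane. A rounded cell presents the greatest depth of cytosol near its middle and very little at its margin. The same out-of-focus light partly fills in any dip over a vacuole, leaving broad shoulders inside the wall.

You might wonder whether the melanin layer, well developed by about 8 hours, will add a red rim resembling membrane localisation. It would have to emit about as strongly as your readily detectable fusion, but melanin is mainly a broad absorber and fluoresces very weakly under ordinary RFP excitation. Its effect is to attenuate light entering and leaving the cell. That can lower the later profiles, so a drop in height need not mean less PdeH, but it won't create a bright outline. The melanised wall will show up as a dark ring in bright field, with the red signal lying inside it.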